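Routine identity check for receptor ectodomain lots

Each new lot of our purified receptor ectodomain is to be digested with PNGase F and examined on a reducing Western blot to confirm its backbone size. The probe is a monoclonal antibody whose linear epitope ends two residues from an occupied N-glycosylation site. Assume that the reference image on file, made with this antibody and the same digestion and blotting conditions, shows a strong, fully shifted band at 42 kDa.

Use the usual antibody. A glycan this close to an epitope would ordinarily call for a second probe, since even an antibody that needs no sugar can miss a digest, as AP33 does with PNGase F-treated soluble H77 hepatitis C E2. Here the reference image settles the matter, because it shows this antibody detecting this protein after digestion.

1. Denature two equal aliquots of the lot, so that the glycans are accessible and the lanes are comparable.
2. Add PNGase F to one and buffer to the other, then incubate them together. The mock reveals any change caused by handling alone.
3. Run both under reducing conditions beside a size ladder, and transfer with the settings on file, because those are the conditions in which the antibody is known to work.
4. Probe at the standard dilution, so that the result can be compared with the reference.
5. Pass the lot for backbone size if the digest gives a single band at 42 kDa and the mock stays at its glycosylated position.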